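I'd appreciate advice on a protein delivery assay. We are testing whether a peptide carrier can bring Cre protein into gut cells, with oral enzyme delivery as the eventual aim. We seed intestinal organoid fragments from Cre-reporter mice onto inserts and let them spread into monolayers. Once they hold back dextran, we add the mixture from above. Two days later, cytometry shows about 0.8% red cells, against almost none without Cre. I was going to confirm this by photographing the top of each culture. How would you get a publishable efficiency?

I would change the imaging, because the top of the culture is where you are most likely to be fooled. Cells that never joined the monolayer can remain there unpolarized while the sheet below holds back dextran perfectly well. They may take up Cre readily, and at 0.8% a small number could supply everything your cytometer detected. The evidence for this effect is qualitative and comes from a virus in tonsil cultures, so your carrier may really enter apically. Here is how to find out.

First, preserve the geometry. Fix the cultures on their membranes, stain for DNA, ZO-1 and E-cadherin, and support the coverslip on a spacer. Pick fields on a fixed grid and take confocal slices at most 1 µm apart, from the membrane until you clear the last cell.

Next, outline the monolayer without looking at red, allowing for local tilt. Then open both side views of each red cell, and spend most of your effort here. If its nucleus sits in the row and it shares the apical junctions, it is integrated. If junctions and other cells run beneath it, it is overlying. Keep a separate list for doubtful cells and any beside holes or edges.

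Your efficiency is 100 × red integrated cells / all integrated cells. Publish the overlying count beside it, and show how including doubtful cells shifts the value. Collect around 100 integrated positives for ±20% relative precision. Should none appear among N cells, state a 95% upper limit of about 300/N percent. Treat a sparse, unpolarized culture as well to verify that the Cre mixture is active.

Finally, gut epithelium sheds cells routinely, so a red cell on top may have received Cre while still in the sheet. Count overlying cells on untreated inserts, fix a series starting when red first becomes visible, and look for red cells in apical washes. If the label appears in the sheet first and above it later, your day-two efficiency probably misses real deliveries.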